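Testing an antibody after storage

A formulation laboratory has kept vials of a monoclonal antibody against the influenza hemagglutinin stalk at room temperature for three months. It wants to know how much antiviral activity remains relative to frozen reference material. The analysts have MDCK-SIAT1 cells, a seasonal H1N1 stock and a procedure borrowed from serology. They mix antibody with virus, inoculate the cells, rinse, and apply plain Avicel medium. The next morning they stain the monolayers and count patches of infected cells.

Put each antibody dilution into the Avicel overlay at its full final concentration. A patch forms only if virus both enters a cell and spreads, and much of a stalk antibody's effect can come after entry, possibly through binding to newly made hemagglutinin. Rinsing and adding plain overlay discards that activity, so even intact material can look roughly ten times weaker.

Adsorb enough virus for 30 to 60 foci per well of a 24-well plate for one hour at 37°C. Replace it with 0.5% Avicel containing stored or reference antibody, in eight threefold dilutions centered on the EC50 expected with continuous exposure. After 16 to 20 hours, stain for nucleoprotein and count clusters of five or more cells. Fit 100 × (1 − treated foci / untreated foci) against log concentration, then compare the two EC50s.

Premixing with virus may be unnecessary, although support for omitting it is narrow. First confirm, at least in triplicate, that overlay-only and continuous exposure agree for your product, with a washout series alongside.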